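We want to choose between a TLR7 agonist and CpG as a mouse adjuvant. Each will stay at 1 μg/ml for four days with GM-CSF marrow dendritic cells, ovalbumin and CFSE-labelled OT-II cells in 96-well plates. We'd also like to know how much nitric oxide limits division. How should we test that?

You would be judging one pathway by an endpoint that others can control. When two brakes act together, releasing either changes little, so it seems irrelevant. In blood stem cell cultures, inhibitors that lower interferon signalling seem ineffective in albumin medium, possibly because inflammatory cytokines replace the lost signal.

Your second brake is known to be prostaglandin E2. Blocking only nitric oxide synthesis will barely restore division, and you would wrongly acquit nitric oxide.

From setup, run solvent, 40 μM L-NMMA to inhibit nitric oxide synthase, 10 μM indomethacin to inhibit cyclooxygenase, and both. Normalise to antigen alone within each arm. Don't simply pick the best rescued agonist: on evidence limited to two agonists, weaker suppression and lower nitrite and prostaglandin without inhibitors match better expansion in mice. Measure those too, and confirm by immunisation.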